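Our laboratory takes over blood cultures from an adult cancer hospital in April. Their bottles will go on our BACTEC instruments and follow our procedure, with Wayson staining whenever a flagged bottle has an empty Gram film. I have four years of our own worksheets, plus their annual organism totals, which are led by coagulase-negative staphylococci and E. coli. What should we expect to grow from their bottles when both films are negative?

The usual forecast applies one overall miss rate to the organism totals, which wrongly assumes that everything is equally easy to see. Staphylococci rarely slip through, and Wayson picks up most overlooked Gram-negative rods. It recovers few overlooked yeasts, so these can make up around half of what remains, predominantly Candida albicans.

Give every group its own rate instead, keeping C. albicans apart from other yeasts. From your patient worksheets, use the readings made before any review to count first-Gram detections (G), Wayson-only detections (W), and isolates that escaped both (M). The Gram miss rate is (W+M)/(G+W+M), and the subsequent Wayson miss rate is M/(W+M). Their product is the double-miss rate.

Now multiply that rate by the group's proportion among the cancer hospital's isolates. Divide each product by the sum of the products to obtain your forecast. A group ten times rarer but missed thirty times as often contributes three times as many cases.

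How well these rates transfer between hospitals is uncertain, so compare the forecast with their first year of results.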